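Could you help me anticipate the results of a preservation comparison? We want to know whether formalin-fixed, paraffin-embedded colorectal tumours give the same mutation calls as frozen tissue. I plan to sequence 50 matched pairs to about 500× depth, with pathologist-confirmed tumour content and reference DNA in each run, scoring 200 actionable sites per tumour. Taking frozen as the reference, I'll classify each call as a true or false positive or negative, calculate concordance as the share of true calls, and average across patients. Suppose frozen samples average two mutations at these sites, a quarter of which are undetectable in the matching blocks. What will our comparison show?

I'll start by following a mutant DNA molecule out of the tumour. In the frozen piece, its chemistry nearly stops and it reaches the library largely intact. In the other piece, it waits while formalin penetrates, is crosslinked to proteins over hours, passes through solvents and hot wax, and fragments further during storage and extraction. It may no longer be amplifiable when I sequence it. Whether through that damage or through sampling a different region, a quarter of the mutations go undetected.

Now I ask what that loss does to the score. An average tumour has two mutant sites and 198 wild-type sites. The block misses half a mutation on average, leaving 1.5 true positives, while the wild-type sites still read as wild type and supply 198 true negatives. Concordance is therefore 199.5 out of 200, or 99.75%. Even if the blocks missed every mutation, I would get 99%. Averaging across patients changes nothing, because each has the same denominator dominated by empty sites.

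I also wonder about cytosines that deaminate in the block and are read as thymines. These can create false positives, usually at low allele fractions that filtering largely removes. Even one surviving artefact per tumour would only lower concordance to 99.25%, although 40% of the block's mutation calls would then be wrong.

So I expect the comparison to show about 99.75% concordance, misleadingly suggesting equivalence while the blocks miss about 25 of the 100 actionable mutations found in frozen tissue. I would make the main result positive agreement with frozen, which is 75% here, and report positive predictive value and the number of patients with a missed or extra actionable call alongside it. On these assumptions, the two preservation methods do not give the same mutation calls.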